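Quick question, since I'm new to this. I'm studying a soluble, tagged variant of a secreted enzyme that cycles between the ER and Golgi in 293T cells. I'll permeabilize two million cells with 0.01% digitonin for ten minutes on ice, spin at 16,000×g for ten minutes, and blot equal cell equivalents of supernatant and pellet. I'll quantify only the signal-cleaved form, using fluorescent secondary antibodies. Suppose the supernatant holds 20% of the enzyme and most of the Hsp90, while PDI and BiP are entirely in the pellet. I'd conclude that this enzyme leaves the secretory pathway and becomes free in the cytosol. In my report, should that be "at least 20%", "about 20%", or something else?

Let's work out what could put the enzyme in that supernatant. Hsp90 tells us the plasma membrane opened, and retention of PDI and BiP argues well against ER rupture. Counting only the signal-cleaved form excludes protein that never entered the ER, assuming the bands resolve. Equal cell equivalents and fluorescent detection make the percentage itself credible.

We might then say "at least", because some Hsp90 stayed in the pellet and so some cytosolic enzyme probably did too. But that correction only gives a lower bound if everything we count in the supernatant was actually free in the cytosol.

Here the enzyme's itinerary matters. It cycles between the ER and Golgi, so some of it travels in small transport vesicles. Those can escape permeabilized cells, and ten minutes at 16,000×g will not reliably pellet them. Enzyme sealed inside would be signal-cleaved and would appear in our supernatant without ever crossing a membrane. PDI and BiP cannot exclude this, because they mostly stay in the ER and are scarce in those carriers compared with actively sorted cargo. Their absence is just what we would see under either explanation.

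Digitonin could also open Golgi membranes, which contain more cholesterol than the ER. That is less likely at 0.01% on ice, although ER markers would miss it too. Intact carriers are the more direct concern, since they require nothing to have gone wrong with the extraction, and they could account for anything from little to all of the signal.

Report "20% of the signal-cleaved enzyme was recovered in the 16,000×g digitonin supernatant", without calling it cytosolic. I'm confident that neither "at least" nor "about" is justified for a free pool, although vesicle carryover is only a risk. Before making that claim, spin the supernatant at 100,000×g for an hour and quantify what stays soluble.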